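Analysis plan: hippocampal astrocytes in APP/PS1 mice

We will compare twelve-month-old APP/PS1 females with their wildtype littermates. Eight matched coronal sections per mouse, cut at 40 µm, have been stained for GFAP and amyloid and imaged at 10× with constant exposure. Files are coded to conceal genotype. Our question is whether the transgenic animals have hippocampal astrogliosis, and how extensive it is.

The conventional endpoint, whole-hippocampus GFAP coverage, blends gains around plaques with possible losses elsewhere. It can therefore fall below wildtype despite clear focal astrogliosis. We will measure clustered coverage alongside it.

We will outline the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, then apply one threshold to all calibrated 8-bit images. That same mask will pass through ImageJ's Analyze Particles at 1400–Infinity µm², with unrestricted circularity and Show set to Masks, without watershed or hole filling. Before unblinding, we will confirm on pilot images that the cutoff excludes most isolated astrocytes while retaining clusters, and then fix it.

For each mouse and region, we will calculate:

- Total coverage (%) = 100 × Σ positive area / Σ region area.
- Clustered coverage (%) = 100 × Σ retained area / Σ region area.

Both will be reported by subregion, accounting for litter and multiple comparisons. Raised clustered coverage with flat or reduced total coverage will suggest focal astrogliosis, and the amyloid channel will test plaque association.

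Evidence for a reversal is limited, and increased totals are more usual. We will therefore assume no direction, inspect mask overlays and repeat the analysis at nearby settings.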